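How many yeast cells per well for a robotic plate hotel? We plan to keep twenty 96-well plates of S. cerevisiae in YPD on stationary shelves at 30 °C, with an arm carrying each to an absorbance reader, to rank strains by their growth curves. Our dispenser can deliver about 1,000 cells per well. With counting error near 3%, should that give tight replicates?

Those stationary shelves matter more than the counting error. Without agitation, sparse S. cerevisiae in YPD grows as isolated microcolonies, and replicate OD curves diverge. More heavily seeded wells develop an even lawn and agree closely. Dilute log-phase cells to an OD600 of about 0.01, based on a standard spectrophotometer, and dispense 200 µL per well. Your robot and reader may shift the best density, so pilot 0.005, 0.01 and 0.02 in four wells apiece. Run the screen at the lowest density that gives both a lawn after one day and overlapping curves.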